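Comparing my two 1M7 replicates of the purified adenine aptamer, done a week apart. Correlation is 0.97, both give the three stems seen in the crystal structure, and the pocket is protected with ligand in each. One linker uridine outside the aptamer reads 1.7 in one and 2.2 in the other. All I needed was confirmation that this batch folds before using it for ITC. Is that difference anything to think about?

No, that difference is ordinary variation. Highly reactive nucleotides vary most in absolute terms, and both 1.7 and 2.2 mean that the uridine is flexible, as expected in a linker. A correlation of 0.97, all three stems and ligand protection in both replicates give you the confirmation you wanted.

Go ahead with the ITC, using the same refolding protocol and magnesium concentration. Make up the adenine in the RNA's final dialysis buffer to keep heats of dilution small.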